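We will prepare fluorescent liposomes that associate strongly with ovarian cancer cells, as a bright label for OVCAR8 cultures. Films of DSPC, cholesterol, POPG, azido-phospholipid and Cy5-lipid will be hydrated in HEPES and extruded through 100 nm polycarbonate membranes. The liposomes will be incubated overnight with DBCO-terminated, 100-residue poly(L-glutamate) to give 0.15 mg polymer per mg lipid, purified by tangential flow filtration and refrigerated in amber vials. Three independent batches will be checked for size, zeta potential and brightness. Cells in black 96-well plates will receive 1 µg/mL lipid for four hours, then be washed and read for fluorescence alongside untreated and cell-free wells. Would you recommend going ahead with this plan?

Picture the surface an OVCAR8 cell will meet. At roughly 15 kDa per chain, our polymer loading gives around ten nanomoles per milligram of lipid, or several hundred chains per liposome. Each is attached at one end and extends from a membrane already made negative by POPG.

The preparation itself looks workable. Copper-free click coupling proceeds in HEPES, and filtration with a suitable cutoff removes free polymer. DSPC and cholesterol form a stable bilayer under the usual heated extrusion, which should limit dye loss over four hours.

The harder question is whether this surface binds strongly. Polyglutamate's appeal for ovarian cancer targeting comes from coatings adsorbed onto a cationic underlayer. There, chains lie across the surface in dense patches and loops, allowing many weak contacts to act together. Our chains would be anchored roughly seven nanometres apart, mobile, and repelled by both the liposome and the negatively charged cell coat. They could behave mainly as a hydrated barrier to adhesion. Using the same polymer therefore does not ensure the same avidity.

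Would our checks reveal that? Size, zeta potential and brightness could all look excellent on particles that barely bind. Untreated wells measure autofluorescence, and cell-free wells measure sticking to plastic. Neither tells us whether the signal exceeds ordinary liposome uptake, so we could mistake a modest signal for successful targeting.

We should make two changes before going ahead. First, we replace end-grafting with electrostatic layering, adsorbing poly(L-arginine) onto the anionic liposomes and then poly(L-glutamate), with purification and charge reversal confirmed at each step. Second, we include uncoated liposomes at matched lipid dose and brightness to measure what the coating adds. We can be moderately confident that the grafted design risks weak labelling, and very confident that the present controls could not show a benefit from the polymer.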